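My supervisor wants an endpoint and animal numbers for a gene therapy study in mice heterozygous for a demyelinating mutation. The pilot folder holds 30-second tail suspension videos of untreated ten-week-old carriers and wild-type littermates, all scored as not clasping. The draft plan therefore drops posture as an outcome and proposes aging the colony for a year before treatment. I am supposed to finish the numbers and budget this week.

The whole budget depends on a negative that I cannot yet trust. Carriers could stay open through the first two minutes and then slowly close, at a stage when most wild types remain spread. These clips end too soon to tell me whether there is already something to treat.

First I will seek approval to redo the pilot as one six-minute filmed hang per mouse, with no rests and a stopping rule for distress. Someone unaware of genotype will measure hindlimb angles at 1–2 and 4–5 minutes. Since those intervals come from just one model, I will check the full curve before fixing the endpoint.

If carriers are narrower late, and rotarod and nerve conduction agree, that angle becomes my outcome. For 80% power at a two-sided 5% level, I need roughly 16 × (SD/difference)² mice per group. The difference is the smallest worthwhile improvement in degrees. I will take the SD from our wild-type littermates and allow extra animals if carriers vary more. Until then, I cannot justify a year of housing.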